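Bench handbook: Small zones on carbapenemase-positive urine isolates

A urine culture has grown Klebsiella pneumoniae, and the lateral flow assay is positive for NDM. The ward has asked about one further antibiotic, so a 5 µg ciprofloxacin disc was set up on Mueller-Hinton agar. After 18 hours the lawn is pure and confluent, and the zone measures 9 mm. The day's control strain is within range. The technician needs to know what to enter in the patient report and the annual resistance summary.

The usual approach is to report a zone below the resistant breakpoint as resistant. Its flaw appears when cefiderocol is tested against metallo-β-lactamase-producing Enterobacterales, where even zones below the area of technical uncertainty can be falsely resistant and need confirmation by iron-depleted broth microdilution. That drug enters cells through iron transport systems, which probably makes its zones sensitive to agar composition. The disc here contains ciprofloxacin, which does not rely on that route, so proceed as usual.

1. Record the purity, lawn quality and control result, because the breakpoints assume a correctly performed test.
2. Compare the zone with the current EUCAST ciprofloxacin entry for Enterobacterales, because limits are specific to the drug and organism. A 9 mm zone is far below both the breakpoint and the uncertain range.
3. Report ciprofloxacin as resistant today. NDM production gives no reason to doubt this reading, and further testing would only delay the answer.
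4. Count the isolate as resistant in the annual summary, applying the normal duplicate rules so that each patient contributes once.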